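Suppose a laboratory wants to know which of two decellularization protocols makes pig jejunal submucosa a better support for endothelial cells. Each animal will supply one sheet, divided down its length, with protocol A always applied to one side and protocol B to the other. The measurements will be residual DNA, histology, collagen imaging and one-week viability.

**Why can the usual pairing of halves mislead?**
Smooth and wrinkled regions lie alongside each other, and endothelial survival can be much higher on smooth tissue. The poorer protocol can win by receiving that side.

**Would quality checks or extra pigs protect the result?**
No. Both regions can meet the DNA limit and match in histology and collagen imaging. Extra pigs repeat the bias.

**What should the laboratory do?**
It should separate the regions, randomize pieces to both protocols within each pig and region, and compare within regions. Any finished side-against-side comparison should be redone this way.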